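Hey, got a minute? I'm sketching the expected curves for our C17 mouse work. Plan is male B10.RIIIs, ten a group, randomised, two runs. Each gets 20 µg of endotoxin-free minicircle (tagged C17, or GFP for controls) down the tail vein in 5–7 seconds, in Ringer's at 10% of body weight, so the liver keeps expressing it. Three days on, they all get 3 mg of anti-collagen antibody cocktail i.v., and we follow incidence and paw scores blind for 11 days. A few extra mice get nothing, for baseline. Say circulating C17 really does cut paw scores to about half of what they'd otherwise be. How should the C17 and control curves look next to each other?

The expected curves follow from the timing. Hydrodynamic delivery gives liver expression within about a day, and minicircles should sustain it over this two-week experiment. C17 should therefore be circulating before the antibodies arrive and throughout the period when paws swell.

If the comparison were to mislead despite healthy baseline mice and convincingly arthritic controls, the unseen step would be the GFP treatment itself. No group receives antibody alone, so an effect of the control on severity would go unnoticed. GFP that worsened arthritis would exaggerate protection, while GFP that dampened it would conceal protection. To erase the stated effect, however, it would have to halve scores by itself. Both groups receive the same mass of endotoxin-free DNA with little bacterial sequence, so innate DNA sensing should be similar. GFP stays inside liver cells, and an adaptive response to it would take roughly a week or more, with no obvious route to a large change in joint inflammation already driven by injected antibody. Any distortion is probably small beside a twofold difference.

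The rapid, large-volume injection also causes liver injury and an acute-phase response. This is largely subsiding by day three and is shared by both groups, so it might shift overall severity slightly but should not remove the gap.

The curves should therefore start together at zero and separate as disease appears, roughly two to five days after the cocktail. Controls should climb towards a peak or plateau at roughly days seven to eleven, with the C17 curve at about half their height, for example 4 against 8. Untreated mice should stay at zero. Incidence need not halve, because a mildly affected mouse still counts as arthritic. It may rise later with C17 and still finish close to the control value.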